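A marker is only known to be specific among the cells that somebody examined. The synapsin promoter, a genetic switch used to confine delivered genes to neurons, can also label most inner hair cells in a newborn gerbil's ear, possibly because the local dose is high. Thin sections catch so few hair cells that the labelling can still look purely neuronal.

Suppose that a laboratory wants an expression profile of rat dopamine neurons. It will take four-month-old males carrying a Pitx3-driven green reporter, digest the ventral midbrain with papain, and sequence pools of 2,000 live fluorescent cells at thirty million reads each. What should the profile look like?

Here too, one genetic switch decides what a cell is called, so any other cell that uses it will lend its properties to the target. Pitx3 corresponds to synapsin, and neighbouring midbrain neurons to the hair cells. Unlike a section, however, a pool of RNA cannot be re-examined cell by cell.

In adult mice, Pitx3-eGFP also labels neurons with little dopamine transporter, roughly half of them non-dopaminergic. Dissociation and sorting can raise this group from about a tenth of labelled cells to over half. Rats may differ, but there is reason to suspect diluted dopamine transcripts and inflated glutamate and GABA markers.

To find out, the laboratory should count the overlap of reporter, the dopamine-making enzyme TH and the transporter transcript Slc6a3, both in sections that include the midline and in a sorted sample. If other neurons are labelled, it should require a second, transporter-based label, or sequence single cells and combine only those expressing the full dopamine machinery.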